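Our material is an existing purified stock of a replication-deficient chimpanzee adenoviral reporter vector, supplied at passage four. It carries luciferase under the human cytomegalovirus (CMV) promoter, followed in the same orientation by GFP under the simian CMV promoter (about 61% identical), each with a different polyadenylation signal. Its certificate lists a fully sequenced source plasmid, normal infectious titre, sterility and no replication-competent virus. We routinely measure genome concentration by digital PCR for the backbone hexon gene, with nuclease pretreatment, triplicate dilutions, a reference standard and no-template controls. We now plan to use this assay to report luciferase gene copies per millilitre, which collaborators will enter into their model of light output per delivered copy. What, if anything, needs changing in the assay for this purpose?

I need luciferase copies, and the assay counts hexon copies. Nuclease treatment removes unpackaged DNA, while the dilutions, standard and blanks cover counting accuracy and contamination. What remains is whether each packaged hexon gene comes with one luciferase gene.

The sequenced plasmid establishes that only for the starting material. Infectious titre, sterility and absence of replication-competent virus could all be normal after loss of a reporter, so I need to consider whether there is a route to losing one.

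The polyadenylation signals differ, which removes one possible repeat. The promoters, though, are also related stretches of DNA in the same orientation, lying on either side of luciferase. An overall identity of 61% should greatly reduce recombination, but it is an average, and CMV enhancers contain conserved, repeated motifs that can provide short exact matches. Adenoviral genomes recombine readily during replication, so I cannot exclude an exchange between them.

That event would delete luciferase and leave a hybrid promoter driving GFP. The product would retain hexon, should still package and could still turn cells green. With one fewer protein to express, it might also gain ground over four passages. I don't know that this has happened, but nothing listed would have detected it. If 30% of genomes were deleted, my collaborators would underestimate light per luciferase copy by 30%, however well my replicates agreed.

A GFP assay would miss the same deletion, whereas counting luciferase directly costs only one primer and probe set.

I will add a target within the luciferase coding sequence and duplex it with hexon on the nuclease-treated stock, confirming that linearized source plasmid gives the expected one-to-one ratio. I will then report copies per millilitre from the luciferase measurement, with the luciferase-to-hexon ratio alongside it.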